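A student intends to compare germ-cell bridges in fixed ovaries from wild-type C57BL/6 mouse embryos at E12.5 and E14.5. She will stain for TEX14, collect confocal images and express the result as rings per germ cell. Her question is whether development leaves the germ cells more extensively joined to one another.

**Question 1. What will her planned count show, and why is it insufficient?**

It will show an increase. However, only about half of the rings marked by the division protein RacGAP carry TEX14 at the younger age, compared with about 90% at the older age. Counted with RacGAP, rings per germ cell show no increase. Her apparent trend therefore depends on a marker that leaves out half of the early rings. Demanding that every ring carry both proteins sounds more rigorous, but it excludes exactly the same structures.

**Question 2. How should she collect and report the data?**

She should label RacGAP, TEX14 and VASA in the same tissue and image both ages under the same settings, stepping 0.5 µm in z. In three optical sections spaced 10 µm apart, she should make separate tallies of VASA-positive germ cells, RacGAP rings and TEX14 rings. A ring qualifies only if it sits between germ cells, and incomplete TEX14 labeling must be treated alike at both ages.

Each ovary then supplies three values: RacGAP rings divided by germ cells, TEX14 rings divided by germ cells, and double-labeled rings divided by RacGAP rings. If the last is far from the expected half or 90%, she should examine her staining and staging first, since a weak RacGAP signal can mask the discrepancy.

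**Question 3. Can she use the RacGAP result to say that connectivity stays constant?**

No, she cannot. One possibility is that RacGAP-only rings are young bridges that later recruit TEX14. Another is that they are midbodies, which vanish as mitosis ends and could conceal a true gain in durable links. Neither count has been validated against directly measured connectivity. She should call these structures "RacGAP-only rings," show both counts, and conclude that TEX14 labels a growing share of rings without a rise in RacGAP rings per germ cell.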